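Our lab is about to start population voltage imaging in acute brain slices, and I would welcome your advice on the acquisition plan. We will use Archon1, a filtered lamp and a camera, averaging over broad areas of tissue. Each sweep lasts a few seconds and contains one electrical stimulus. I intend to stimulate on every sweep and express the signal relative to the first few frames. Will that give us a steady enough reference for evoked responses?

Probably not, so make room for sweeps without a stimulus in every field. Under a lamp, an Archon1 tissue recording can lose several percent within seconds, which may be more than the evoked signal. Dividing by the opening frames leaves that slope in place. The protein's excellent photostability in laser-illuminated cells offers no assurance here, because you excite it weakly and pool its light with the tissue's own. It can even drift more than ArcLightD or chi-VSFP.

Give the extra sweeps the same light level and length as the real ones. Before any filtering, work out 100 × (F_start − F_end) / F_start, and log it with resting brightness and absolute loss. Subtract the stimulus-free trace from each response, then divide by resting fluorescence. Test the procedure on another stimulus-free sweep, and disregard slow features no bigger than the leftover wobble.

My estimate comes from sparse evidence, and fading autofluorescence is only the suspected cause. Imaging an unlabeled slice with identical settings will tell you how much it matters on your rig.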